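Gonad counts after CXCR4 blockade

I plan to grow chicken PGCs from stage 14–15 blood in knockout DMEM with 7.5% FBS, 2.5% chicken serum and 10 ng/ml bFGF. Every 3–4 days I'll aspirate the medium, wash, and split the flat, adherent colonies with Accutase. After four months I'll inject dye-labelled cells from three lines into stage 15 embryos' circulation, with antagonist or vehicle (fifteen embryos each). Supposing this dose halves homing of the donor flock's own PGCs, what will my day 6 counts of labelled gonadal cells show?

Let's start with what we keep at each passage, because the antagonist can only halve homing if the injected cells home in the first place. Chicken PGCs in culture are round cells that float or sit loosely on whatever lies beneath them. When we aspirate the medium and wash, we throw most of them away. Accutase then recovers the flat, firmly attached population, which is likely to consist of somatic cells from the blood sample or PGC derivatives that have become embryonic germ-like cells. Those derivatives can contribute to somatic tissues but colonise the germline poorly.

Could enough true PGCs hang on? Four months gives us roughly 30–40 passages. Even if we generously retain half as large a share of PGCs as of adherent cells each time, their relative abundance falls about a billionfold at equal growth rates. They would need a large, sustained growth advantage to survive that, and all three lines face the same selection.

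We might also worry that long culture or enzyme treatment itself erodes migration. That is a smaller concern, since properly maintained chicken PGCs can still colonise gonads after months in culture, and surface receptors can be replenished after gentle dissociation. The trouble lies in which cells we propagate.

So we should expect few or no labelled gonadal cells on day 6 in either group, with no interpretable twofold difference. Some cells may lodge nearby or elsewhere, but dye alone won't identify them as germ cells, and this result would say nothing against a role for CXCR4. We should rederive the lines by passaging the floating and loosely attached round cells, recovering them by gentle centrifugation at medium changes. Then we can confirm CVH or DAZL expression and gonadal colonisation in a vehicle-only pilot, with fresh PGCs as a positive control. With those cells, we would expect antagonist counts near half of vehicle.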